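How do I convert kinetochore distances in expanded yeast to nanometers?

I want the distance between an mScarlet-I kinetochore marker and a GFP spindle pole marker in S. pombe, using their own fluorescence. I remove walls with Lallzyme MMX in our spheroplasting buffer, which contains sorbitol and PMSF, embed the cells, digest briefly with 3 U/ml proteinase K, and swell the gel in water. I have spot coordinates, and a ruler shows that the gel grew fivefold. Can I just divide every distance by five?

Not yet, because your cells may have expanded much less than the gel. With so little proteinase K, a contaminating protease in Lallzyme appears to do part of the homogenization. Adding PMSF can leave cells small or distorted, so dividing by five would underestimate your distances. No single factor corrects uneven expansion. Prepare new samples with that protease active.

1. Fix for 10 minutes in 3.2% paraformaldehyde and 0.1% glutaraldehyde. Wash in PBS, then twice in citrate/phosphate buffer, pH 5.8, containing 1.2 M sorbitol.
2. Incubate about 6 OD units in 1 ml of that buffer with 100 mg/ml Lallzyme for two hours at 30°C. **Add no inhibitors.** Protect the tags by avoiding detergent before and during this step. Check your lot's dose, since 10 mg/ml is also reported.
3. Wash twice in PBS with 1.2 M sorbitol, anchor overnight in that solution with 0.1 mg/ml Acryloyl-X, and wash again.
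4. Polymerize with 0.05% fresh glutathione to shield the tags from radicals. More only softens the gel.
5. Assay proteinase K by tyrosine release from casein, reading Folin reagent at 660 nm against tyrosine standards. Divide the target dose by the active fraction to get the nominal dose.
6. Digest with 3 U/ml measured activity for 30 minutes at 37°C in 50 mM Tris, pH 7.5, 1 mM EDTA, 0.2% Triton X-100 and 1 M NaCl. Expand in water, expecting to keep about half the mScarlet-I signal.
7. Confirm that cell width and nuclear diameter both grow about fivefold. Hourglasses indicate residual wall, small cells at the gel bottom suggest insufficient proteolysis, and fuzzy borders suggest uneven expansion. Use the lowest proteinase K dose that works uniformly, and retitrate whenever wall digestion changes.

Then divide your distances by the factor measured in the cells. The inhibitor evidence is qualitative and from one laboratory, so measure your old cells too and compare.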